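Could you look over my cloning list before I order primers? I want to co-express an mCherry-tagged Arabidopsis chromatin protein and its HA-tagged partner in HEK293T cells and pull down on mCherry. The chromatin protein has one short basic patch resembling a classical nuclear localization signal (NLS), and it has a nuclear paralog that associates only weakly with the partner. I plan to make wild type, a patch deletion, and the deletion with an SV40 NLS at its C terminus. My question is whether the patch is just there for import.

Add two constructs that alter only the third residue of the patch's four-residue core, and keep the SV40 signal off both. Put alanine in one and the third residue of the paralog's NLS in the other. Importin is most tolerant at that position, so you have a good chance of disturbing the patch while preserving import.

Your present list could give you a convincing rescue and the wrong conclusion. That is what happens with tagged, overexpressed VIN3 and VAL1 in the same cell line: a remote NLS repairs the deletion's co-IP, yet a one-residue change in the native motif removes most or all of it without displacing VIN3 from the nucleus. Your pair needs its own test.

Image the new mutants first, and choose a different replacement for any that turns cytoplasmic. Then pull down all five constructs and free mCherry from matched inputs.

Should the mutants keep the partner, write that the binding role remains undecided, because the untouched basic residues may do both jobs. Should a nuclear, well-expressed mutant lose it, location alone doesn't account for association. In that case, move on to purified proteins and measure binding in the presence and absence of importins.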